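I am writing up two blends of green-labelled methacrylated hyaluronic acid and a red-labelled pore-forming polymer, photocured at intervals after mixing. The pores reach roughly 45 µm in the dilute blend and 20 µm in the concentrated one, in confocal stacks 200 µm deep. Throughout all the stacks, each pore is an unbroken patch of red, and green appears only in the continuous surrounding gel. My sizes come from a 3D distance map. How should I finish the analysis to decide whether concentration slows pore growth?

Images like yours form when two polymers demix, the domains grow, and curing freezes them in place. Sometimes that growth leaves droplets of matrix inside the pores of one blend. A distance map stops at those droplets, making that blend look finer than it is. In your images they would appear as green dots interrupting the red. You have unbroken red and find green only in the surrounding gel, so your distances already run to the true walls.

Keep your current approach, with no filling or manual replacement of values. Make sure both blends have had the same depth correction, segmentation procedure and voxel calibration. Then choose one size measure and name it in the paper. Twice the maximum distance within a pore gives its largest inscribed diameter, while mean local thickness gives a volume-weighted average. Your imaging depth is ample for either.

Finally, graph that measure against time before curing, using replicate gels. If the concentrated blend consistently rises more slowly, conclude that its pores grow more slowly.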